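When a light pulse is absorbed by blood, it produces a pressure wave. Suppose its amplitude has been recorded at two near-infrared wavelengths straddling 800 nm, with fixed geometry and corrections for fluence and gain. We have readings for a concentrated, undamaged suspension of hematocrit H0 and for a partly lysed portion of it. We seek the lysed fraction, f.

Model the amplitude as proportional to the surviving fraction: P ≈ (1 − f)P0, where P0 is the undamaged reading. Hemoglobin conservation would suggest P = P0, but the signal falls, possibly because scattering decreases.

At each wavelength, P = εHb·a + εHbO2·b, with known extinction coefficients ε. These equations are linear, so their solutions a and b shrink by the same factor, as does apparent hemoglobin, T = a + b. Hence f ≈ 1 − T/T0, and intact hematocrit is approximately H0·T/T0.

The starting proportionality is empirical and lightly tested, so calibrate with known mixtures covering 0–30% lysis.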